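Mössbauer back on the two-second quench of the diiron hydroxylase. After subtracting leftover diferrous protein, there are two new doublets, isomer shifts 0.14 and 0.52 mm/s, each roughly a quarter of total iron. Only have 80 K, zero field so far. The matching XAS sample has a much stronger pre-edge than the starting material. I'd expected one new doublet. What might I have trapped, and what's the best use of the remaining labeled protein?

My best bet is a mixed-valent Fe(III)Fe(IV) cluster, similar to intermediate X of ribonucleotide reductase. The 0.52 mm/s shift fits high-spin Fe(III), 0.14 fits Fe(IV), and equal areas suggest one of each in about half the clusters.

The serious alternative is a diiron(IV) species like methane monooxygenase Q, alongside a coincidentally equal amount of diferric product or peroxo intermediate. Keep that in play, especially since mixed valence requires an extra electron from somewhere, such as residual reductant or a nearby tyrosine or tryptophan. A lopsided bis-μ-oxo diiron(IV) core could also give two equal doublets, but is a long shot, since 0.52 is very high for Fe(IV). The strong pre-edge fits all three cases. Short, uneven bridging bonds can promote 3d-4p mixing much as a terminal oxo does, so intensity alone doesn't establish an open core.

Spend no more labeled protein yet. I would proceed in this order:

- Rerun the existing sample at 4.2 K in a weak field, about 50 mT. An antiferromagnetically coupled Fe(III)Fe(IV) cluster has S = 1/2, so both doublets should split magnetically. Coupled diiron(IV) and diferric species should remain doublets.
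- Make a matching EPR quench with unlabeled protein, and measure at about 10 to 30 K under nonsaturating conditions. Look for a signal near g = 2 amounting to roughly 0.5 spin per cluster. A radical could also appear there, but broadening in a small iron-57 sample would tie the signal to iron.
- Measure the original Mössbauer sample at 4 to 8 T if you can. This gives the hyperfine couplings or, if the doublets persisted, tests for diamagnetic ground states.

Then use the labeled protein for a short time course, choosing times by stopped flow with unlabeled material. Without that guidance, try about 0.3 and 10 seconds. Two sites in one cluster should rise and fall together, whereas a mixture should shift toward ferric with time. Reserve enough for one concentrated sample at the best time. If the doublets track together but are diamagnetic, get the Fe-Fe distance by EXAFS on unlabeled protein. About 3.0 Å or less favors a closed core, and 3.2 Å or more an open one.

Before any of this, vary the diferrous subtraction by a few percent and try the alternative line pairings, since both can change the assignment. Keep the original sample under liquid nitrogen throughout.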